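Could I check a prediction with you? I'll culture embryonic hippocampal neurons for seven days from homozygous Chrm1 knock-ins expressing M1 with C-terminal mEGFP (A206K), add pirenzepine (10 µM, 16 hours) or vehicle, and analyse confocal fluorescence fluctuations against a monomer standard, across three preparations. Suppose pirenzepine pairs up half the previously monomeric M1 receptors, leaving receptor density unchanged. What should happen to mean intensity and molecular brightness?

I'll start with what each number counts. Mean intensity reports how many fluorophores are in the observation volume, while molecular brightness reports how many travel together, with each species weighted by its share of the light. If I take 100 monomers and pair up half, I have 50 monomers and 25 dimers. There are still 100 fluorophores, but the brightness is (50 × 1 + 25 × 4)/100, or 1.5 monomer units.

Could pairing change the light from each tag? Neighbouring mEGFPs can exchange energy, but transfer between identical fluorophores mainly changes polarisation and leaves total emission essentially intact. The A206K substitution also makes association through the tags unlikely. Sixteen hours of antagonist could raise receptor abundance, but your premise holds density constant, and mean intensity will help you check that.

I also wonder about background, since expression from the native locus may be dim. Uncorrected, nonfluctuating background making up a tenth of the signal would lower apparent brightness by about a tenth. It would do so in both groups, however, so it could shift the comparison with the monomer standard while preserving the treatment ratio.

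Finally, some receptors may already be associated in vehicle. Each newly paired receptor goes from contributing a brightness of one to two, so the increase is half the fraction that started as monomers. If 60% of receptors began as monomers and the rest were in dimers, brightness would rise from 1.4 to 1.7. The effect would become hard to see only if there were few monomers to begin with.

So I expect mean intensity to stay unchanged and molecular brightness to rise, from about 1.0 to 1.5 times the monomer standard if the receptors start out essentially all monomeric, and by less if some are already paired.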